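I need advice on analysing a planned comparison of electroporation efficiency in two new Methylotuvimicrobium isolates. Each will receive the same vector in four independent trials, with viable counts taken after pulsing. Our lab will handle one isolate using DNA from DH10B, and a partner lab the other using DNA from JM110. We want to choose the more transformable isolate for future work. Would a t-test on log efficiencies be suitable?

Unequal killing by the pulse is the familiar objection, and your viable counts let you allow for it.

What no test can separate is isolate from DNA source, since they change together. An identical sequence grown in different hosts carries different methylation, and recipients may destroy one version while sparing another. Your isolate gets Dam and Dcm marks, and your partner's gets neither. A convincing difference could thus reflect the preparations, and you might abandon the better organism.

In M. alcaliphilum, DNA from Dam⁺ Dcm⁺ E. coli transforms, whereas Dcm⁻ or doubly deficient DNA can fail outright, for reasons still unproven. That makes JM110 suspect here, but M. buryatense can refuse DNA with both marks, so the direction needs testing.

Give both isolates equal amounts from hosts with both marks, Dam only and neither, using shared preparations in one lab. Analyse isolate, source and their interaction, keeping zeros in a count model. If the vector is IncP, check for native plasmids, a possible separate barrier in M. alcaliphilum. Then choose the isolate and its DNA source together.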